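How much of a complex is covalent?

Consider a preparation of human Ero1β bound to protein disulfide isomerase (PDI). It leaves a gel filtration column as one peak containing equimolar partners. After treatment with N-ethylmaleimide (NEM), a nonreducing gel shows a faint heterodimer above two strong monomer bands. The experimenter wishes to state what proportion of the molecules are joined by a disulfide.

The gel displays only bonds that survive denaturation. PDI attaches through the first cysteine of an active site, and the second, resolving cysteine can undo the attachment. Apparently sheltered from NEM by the fold, it attacks when the protein opens. Most links may vanish, even when the signal has plateaued with NEM dose and time.

The remedy is to remove that thiol. Purify the complex with PDI C400A, and treat it and the wild type with 20 mM NEM for 10 minutes at room temperature. Heat in nonreducing SDS buffer at 95°C for 5 minutes. From equally loaded lanes, calculate 1 − (nonreduced Ero1β monomer ÷ reduced Ero1β monomer). Confirm that both heterodimers migrate alike, since mutants can trap non-native species.

If mutant linkage approaches the co-purifying fraction while wild-type linkage falls far short, cleavage during handling is likely. State the wild-type figure as a minimum, accompanied by the stoichiometry and mutant figure. The latter may overstate natural occupancy by stabilizing a transient bond. Evidence is limited to closely related complexes, so no general correction factor exists.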